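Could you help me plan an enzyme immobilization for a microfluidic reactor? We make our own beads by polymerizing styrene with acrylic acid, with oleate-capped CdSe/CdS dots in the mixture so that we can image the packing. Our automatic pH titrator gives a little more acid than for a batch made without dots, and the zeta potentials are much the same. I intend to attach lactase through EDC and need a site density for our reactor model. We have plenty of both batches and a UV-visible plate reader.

Get the site density by coupling a cleavable reporter to the fluorescent batch itself and measuring what it releases into solution. Even when added during polymerization, oleate-capped dots collect at the surface. They seem to tie up carboxyls while bringing groups accessible to protons alone, so your titrator can count sites that no amine will reach. Capacity can also fall without any change in zeta potential.

For budgeting, allow about two-thirds of the dot-free coupling capacity; loading by swelling can leave nearer one-third. These are rough guides from a single non-crosslinked system, and the mechanism is inferred, so replace them with your own measurement.

1. Prepare replicate 5 mg samples of both batches, with matching tubes that will receive no EDC.
2. Activate for one hour with excess EDC/sulfo-NHS in MES, pH 5.
3. Move the beads into phosphate, pH 8, and leave them overnight with the pyridyl disulfide amine N-APPA. Include higher doses to establish a plateau.
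4. Wash out all unbound reporter, then treat with about 4 mM TCEP for 45 minutes.
5. Spin down, wash twice, combine the three supernatants and record their total volume.
6. Read the released 2-thiopyridone at 343 nm in a UV-transparent plate. Avoid carrying over beads, which scatter and absorb. Determine the actual liquid path, since it depends on how full the well is.
7. Calculate nmol/mg = 10⁶AV/(εlm), using blank-corrected absorbance A, total pooled volume V in mL, ε = 8,000 M⁻¹cm⁻¹, path l in cm and bead mass m in mg. The no-EDC tubes show how much signal comes from reporter that merely stuck.

Enter the fluorescent batch's result in your model as an upper bound. Lactase is much bulkier than the reporter, so find its working input with a separate dose series. Electron microscopy, if you can arrange it, will show where your dots sit.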